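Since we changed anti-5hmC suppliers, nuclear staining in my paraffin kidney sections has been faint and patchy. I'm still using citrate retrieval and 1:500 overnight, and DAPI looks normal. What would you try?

I'd add an HCl step after the citrate retrieval and retitrate the antibody. 5hmC is partly hidden in double-stranded DNA, and antibodies differ in how much denaturation they need. Normal DAPI shows that the DNA is there, but says little about antibody access.

These are the causes I'd work through, likeliest first.

1. The DNA needs more denaturation. After retrieval and cooling, treat with 2 N HCl for 15 to 30 minutes at room temperature. Neutralise in 0.1 M borate or Tris at pH 8.5 for ten minutes, then wash and block. Acid weakens DAPI, so use the shortest treatment that works.

2. The new antibody is too dilute. The same dilution can mean very different concentrations between suppliers, so compare datasheets and try 1:100, 1:250 and 1:500 overnight at 4°C. Also check that your secondary matches its host and isotype, since rabbit, rat and mouse versions are all sold.

3. Retrieval is too mild for this antibody. If acid only partly helps, try Tris-EDTA at pH 9 for 20 minutes at about 95°C. Use charged slides, because sections lift more easily.

4. Dewaxing or reagent coverage is uneven. Suspect this if the faint patches ignore anatomical boundaries. Use fresh xylene and keep sections fully covered in a humid chamber.

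The quickest test uses six serial sections from a block that previously stained well, covering the three dilutions with and without HCl. Add an acid-treated section without primary, plus one with the old antibody if you have any, and image at identical settings. Rescue by acid points to access, while rescue by concentration alone points to titre. Judge by normal tubular nuclei, since tumour and proliferating cells can be low in 5hmC. A far-red secondary helps avoid the kidney's strong autofluorescence.

If everything stays faint, try polymer HRP detection, ask for a replacement lot or return to the old antibody. Once it works, restain your comparison sections too, as intensities won't be comparable between antibodies.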